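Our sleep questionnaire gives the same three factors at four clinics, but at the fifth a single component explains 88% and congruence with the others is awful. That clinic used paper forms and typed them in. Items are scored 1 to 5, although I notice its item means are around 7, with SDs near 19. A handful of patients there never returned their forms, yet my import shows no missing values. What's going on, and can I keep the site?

You can very probably keep the site. It looks as though the unreturned forms were entered as a missing-value code, most likely 99, and imported as real scores. Means of 7 are impossible on a 1 to 5 scale, but about 4% of rows at 99, with the rest averaging 3, gives almost exactly your means and SDs. Those patients are extreme on every item, so everything correlates and one component swamps the rest.

Tabulate each item's values and match anything outside 1 to 5 against the patients who didn't return forms. Confirm the code with whoever typed them in, then declare it on import, for the item columns only so you don't erase a real ID or weight of 99. Look for other codes too, such as 0 or 9 for skipped questions, and typos like 33.

Drop the wholly empty records, report them as nonresponders, and recalculate any reversed items and totals. Then rerun the three-factor solution with Procrustes rotation towards the other clinics. Congruence of about .95 or above suggests equivalent factors, and .85 to .94 is fair similarity.

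If agreement stays poor, check ten or so paper forms against the file for item order and scoring direction. With fewer than about 100 patients, sampling noise alone can lower congruence, so compare against equally small samples from the other clinics.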